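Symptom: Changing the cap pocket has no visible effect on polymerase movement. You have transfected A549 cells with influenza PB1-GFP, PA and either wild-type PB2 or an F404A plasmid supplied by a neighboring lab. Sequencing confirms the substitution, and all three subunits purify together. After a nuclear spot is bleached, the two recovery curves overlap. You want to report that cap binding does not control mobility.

Your mutant may still work, as F404A's cap-dependent activity varies between labs. Compare it with wild type in a direct cap-binding assay and a cap-dependent minigenome reporter assay. If both activities are lost, cap binding is probably not a major determinant of mobility. If they persist, validate another mutant, such as H357A/E361A, whose mobility and host binding are untested. For any candidate, measure endogenous RNA polymerase II per complex in PB1 pull-downs. Assembly alone is insufficient: F363A forms trimers, yet loses this partner and moves about fourfold faster.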